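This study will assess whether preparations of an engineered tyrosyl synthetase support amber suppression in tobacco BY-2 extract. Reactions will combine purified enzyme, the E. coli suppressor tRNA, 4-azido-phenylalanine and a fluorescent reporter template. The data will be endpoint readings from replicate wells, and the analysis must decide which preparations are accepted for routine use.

Acceptance usually depends on fluorescence falling when the analogue is withheld, but inactive preparations could meet that criterion because extract enzymes seem to charge the tRNA with this analogue. As that effect is only lightly documented, we will measure it in each lysate batch through reactions missing the synthetase and nothing else.

The primary outcome will be complete-reaction fluorescence minus synthetase-free fluorescence, divided by that of a reporter with no amber codon, all after blank subtraction. Preparations will pass only when this outcome is reproducibly above zero. Others will be recorded as unconfirmed.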